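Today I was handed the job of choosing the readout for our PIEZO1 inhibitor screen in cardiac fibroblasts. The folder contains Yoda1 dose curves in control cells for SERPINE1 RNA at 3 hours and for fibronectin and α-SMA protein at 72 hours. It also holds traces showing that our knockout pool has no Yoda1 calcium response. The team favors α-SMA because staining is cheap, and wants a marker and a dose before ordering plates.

The natural move is to pick the biggest signal and cite the calcium traces for specificity, but those traces cover only minutes. Over three days Yoda1 might change α-SMA by another route, and then even a perfect channel blocker would look weak. A tidy dose curve would not exclude that.

Slow responses frequently do go away without PIEZO1, even after four days. Still, proteins can be only partly restored when early transcripts are clearly blunted. Evidence for that is narrow and does not separate exposure time from readout type. With labs disagreeing, I have to find out in these fibroblasts.

1. Above all, I will measure all three candidates in knockout and scrambled-guide cells in parallel. I need several doses, time-matched vehicles, a comparison of baselines and three or more independent experiments.
2. I will genotype the pool, keep passages low, and recheck calcium loss at each passage through the top dose.
3. I will make sure the knockout still responds to unrelated stimuli, using ATP for calcium and TGF-β for the markers.
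4. For each marker and dose, I will compute R = log(treated/vehicle in knockout) / log(treated/vehicle in control). At zero the whole response needs the channel, and at one none does. I will attach confidence intervals, since a small denominator makes R erratic, and test the genotype-by-treatment interaction with experiment as a block.
5. I will confirm with PIEZO1 siRNA, and use BAPTA-AM to ask whether the early transcript needs calcium.
6. If something persists, I will examine validated null clones. Persistence alone shows neither a failed knockout nor off-target action, as pools can harbor functional cells.

I will recommend the marker and dose that combine a strong control response with low R. That may well be α-SMA, but the plate order should wait until I know.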